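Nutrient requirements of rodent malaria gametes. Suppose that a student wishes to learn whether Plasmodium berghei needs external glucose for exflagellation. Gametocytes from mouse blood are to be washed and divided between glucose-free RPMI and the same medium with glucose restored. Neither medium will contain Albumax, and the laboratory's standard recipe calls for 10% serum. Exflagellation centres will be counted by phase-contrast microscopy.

A quick experiment with this recipe could declare glucose unnecessary when the parasites had never been deprived of it. Human serum contains approximately 5 mM glucose, so a 10% supplement provides about 500 µM. For P. falciparum NF54, that exceeds the roughly 300 µM at which exflagellation reaches its maximum.

Complete removal of serum brings a different error. In Albumax-free medium, NF54 then performs inconsistently even with ample glucose. The likelier explanation is that serum provides something else the cells need, with simple physical protection by protein as the runner-up. Retaining 0.1% human serum, worth some 5 µM glucose, allows full exflagellation when glucose is added and none when it is withheld. In P. berghei, this is a pattern to anticipate and verify as follows.

1. Add 10 µL of human serum per 10 mL of glucose-free RPMI. Divide the medium and supplement one part with 2 g/L glucose.

2. Reserve cells from the same preparation as a reference, with glucose and 10% serum.

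3. Wash each sample three times in its own warm medium, working promptly to limit premature activation.

4. Activate in the matching medium with 100 µM xanthurenic acid at a cool room temperature, about 20 °C.

5. Count centres at 20 minutes. Disregard rounding, which can occur in males that go no further.

6. Confirm that the glucose arm reaches the reference and that the other arm has no centres.

Two results would overturn the choice of 0.1%. A glucose arm below the reference would show that these conditions do not fully support this species. Centres in the unsupplemented arm would suggest residual glucose or a different requirement. After either result, titrate serum from 10% to zero, with and without glucose, in at least three independent preparations, and look for a level satisfying both criteria. Otherwise, adopt 0.1% for the study.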